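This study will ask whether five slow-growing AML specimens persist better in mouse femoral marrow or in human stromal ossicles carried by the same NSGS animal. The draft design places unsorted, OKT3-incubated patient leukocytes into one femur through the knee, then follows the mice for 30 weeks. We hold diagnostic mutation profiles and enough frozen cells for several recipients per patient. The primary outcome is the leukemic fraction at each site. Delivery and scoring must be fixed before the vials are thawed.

Intrafemoral injection is the usual way to spare a weak sample from homing losses, but it can undermine brief OKT3 pretreatment. Patient T cells placed in bone may expand and cause graft-versus-host disease before the leukemia appears, forcing sacrifice months early. One untested explanation is that antibody-coated cells are removed less efficiently from marrow than from blood. Because OKT3 is our only T-cell control, we will use the tail vein. AML given this way colonizes ossicles about as well as locally injected AML, without irradiation.

1. Ossicles will mature for 4–8 weeks. Additional mice without ossicles will show how much the human niche contributes.
2. Leukocytes will receive 1 µg OKT3 per million cells for 15–30 minutes. Each mouse will then receive 0.4–1.0 million cells intravenously, without a wash.
3. We will record weight and clinical signs regularly and stain blood monthly for human CD45, CD3, CD33, CD34 and CD14.
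4. Engraftment will mean at least 1% human CD45-positive cells bearing CD33, CD34 or CD14. At least 1% bearing CD3 will be scored separately as T-cell expansion and will prompt closer welfare checks.
5. At about 30 weeks, or at humane endpoints, we will analyze each ossicle and the femoral marrow separately, even when blood is negative. Mice lost early without leukemia will be reported as inconclusive.
6. We will confirm patient mutations in sorted blasts and compare variant allele frequencies between the input and replicate mice.

If a femoral arm proves essential, its cells will first undergo physical T-cell depletion or blast purification. Raising OKT3 to about 6 µg per million cells is another option for bone.

Some specimens may fail by either route. Support for this plan is thin and other laboratories report mixed outcomes, so we will check CD3 levels in an initial group given a weak specimen. A vigorous leukemia could mask surviving T cells.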